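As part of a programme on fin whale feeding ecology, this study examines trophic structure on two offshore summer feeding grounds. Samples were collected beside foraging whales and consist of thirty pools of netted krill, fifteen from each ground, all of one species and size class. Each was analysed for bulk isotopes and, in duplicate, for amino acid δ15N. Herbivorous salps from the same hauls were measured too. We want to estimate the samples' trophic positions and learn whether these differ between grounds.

The choice of equation depends on whose tissue was measured. In cetacean skin, the gap between glutamic acid and phenylalanine grows too little per step for the standard equation, and proline may serve better, though its record is inconsistent and requires checking against known diets. Our material is krill. Plankton in an algal food web are well within the standard equation's established use, so we will apply it unchanged.

1. **Review the runs.** We will check standards for drift, inspect peak separation and remove peaks too small to give consistent duplicates. Accepted duplicates will be averaged.

2. **Calculate trophic position.** For each pool, TP = 1 + (Glu − Phe − 3.4)/7.6. Glu and Phe are the δ15N values of the two amino acids, 3.4‰ is their difference in marine algae, and 7.6‰ is the increase in that difference per level.

3. **Propagate error.** We will use SD = √[sGlu² + sPhe² + sβ² + (sΔ × (TP − 1))²]/7.6. Here sGlu and sPhe are analytical standard deviations, while sβ and sΔ are the published standard deviations of the algal offset and enrichment factor.

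4. **Check plausibility.** The salps should fall near 2, and the krill between about 2 and 3, depending on how much animal prey they take. Large departures will prompt a review of calibration and sample handling.

5. **Compare grounds.** We will estimate the difference in mean TP with a confidence interval, accounting for pools that share a haul.

6. **Describe the baseline.** Phenylalanine changes little between algae and their grazers, so a difference between grounds will be read in the ordinary way, as evidence of differing baseline nitrogen. The salps will provide a cross-check.

7. **Report.** We will tabulate measured values, constants, estimates and uncertainties. A krill value near 2 will be accepted as indicating a mainly algal diet.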